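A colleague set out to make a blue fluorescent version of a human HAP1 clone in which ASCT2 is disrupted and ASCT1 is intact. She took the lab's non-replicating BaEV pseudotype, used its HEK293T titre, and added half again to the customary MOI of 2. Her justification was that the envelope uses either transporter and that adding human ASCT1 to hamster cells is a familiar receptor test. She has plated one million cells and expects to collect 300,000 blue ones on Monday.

Monday's sort may deliver hundreds of cells. A HEK293T titre is dominated by ASCT2, whereas human ASCT1 alone typically allows only around one cell in a thousand to be transduced at this dose. A 50% margin cannot cover an effective titre about a thousand times lower.

Receptor lists do not establish efficiency. ASCT1 can give strong fusion with little entry, and hamster cells contribute transporter subunits that can flatter a human receptor for some envelopes. Entry in a knockout background is the relevant test.

She should treat this plate as a pilot, since the estimate comes from a narrow set of HEK293T clones. She should add further doses, with parental and double-knockout controls handled alike, and count roughly 100 positives. The background-corrected fraction f gives the required input as 300,000/(f × recovery). With one in a thousand positive and half recovered, that is 600 million cells.

Repeating with VSV-G is the simplest remedy. If she instead expands the rare blue cells, she must confirm that they still express ASCT1 and lack ASCT2.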